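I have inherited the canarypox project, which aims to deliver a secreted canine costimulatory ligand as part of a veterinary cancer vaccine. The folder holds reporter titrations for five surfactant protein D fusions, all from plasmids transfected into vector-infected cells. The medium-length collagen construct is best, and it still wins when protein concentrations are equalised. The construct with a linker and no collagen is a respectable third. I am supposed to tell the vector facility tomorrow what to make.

I must order two viruses together: the leader and the collagen-free linker construct. Collagen-containing fusions can lose so much expression on moving into a poxvirus genome that a lower-ranked design overtakes them. Winning at equal concentration does not reassure me, since it says nothing about yield.

I will match infection dose and harvest time, titrate both recombinants' supernatants to the same unsaturated signal, and keep whichever repeatedly gives more activity per millilitre. The concern rests on limited vaccinia evidence, so I need this comparison to learn whether canarypox shares it.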